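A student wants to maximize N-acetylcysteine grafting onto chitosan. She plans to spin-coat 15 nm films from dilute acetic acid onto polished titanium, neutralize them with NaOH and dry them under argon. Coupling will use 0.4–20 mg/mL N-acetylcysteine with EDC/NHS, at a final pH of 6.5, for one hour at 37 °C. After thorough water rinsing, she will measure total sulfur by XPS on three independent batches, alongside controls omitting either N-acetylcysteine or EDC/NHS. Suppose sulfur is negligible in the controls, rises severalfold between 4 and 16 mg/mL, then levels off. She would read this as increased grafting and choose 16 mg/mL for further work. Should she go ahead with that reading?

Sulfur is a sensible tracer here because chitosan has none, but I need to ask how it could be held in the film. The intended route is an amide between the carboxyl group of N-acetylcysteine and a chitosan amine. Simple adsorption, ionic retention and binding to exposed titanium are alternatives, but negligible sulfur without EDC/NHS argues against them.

Could the higher doses be damaging the coating while still raising sulfur? A 15 nm film is only adsorbed, and small molecules can reach its support. On a metal that binds thiols strongly, such as gold, excess thiol could take the film's place, so more sulfur might mean less coating. Polished titanium, however, is covered by a native oxide with little affinity for thiols. Such binding would also need no coupling agent, so it would show in the control without EDC/NHS. Acid could strip chitosan too, but the films are neutralized and the final pH is 6.5 at every dose.

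Some grafted thiols might pick up a second molecule as a disulfide or thioester. Air oxidation is slow over an hour at this pH and could at most double the sulfur per graft. Thioesters can hydrolyse or pass their acyl group to nearby amines, and any that remain still need an initial graft. These products would matter for an exact degree of substitution, but she is only choosing a working concentration.

A rise that requires both reagents, holds across three batches and then levels off is best explained by increased grafting. She should go ahead with that reading and use 16 mg/mL.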